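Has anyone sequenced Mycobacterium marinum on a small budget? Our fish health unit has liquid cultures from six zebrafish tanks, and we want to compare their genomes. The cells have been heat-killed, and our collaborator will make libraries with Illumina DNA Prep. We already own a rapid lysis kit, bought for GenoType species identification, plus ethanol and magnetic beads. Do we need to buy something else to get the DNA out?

**Best answer:** You may not. That kit is presumably GenoLyse, and although its alkali sounds fatal to tagmentation, which requires double strands, it can rival CTAB for tuberculosis cultures after purification. Precipitate the cleared lysate with sodium acetate and ethanol, redissolve it, and clean it with an equal volume of AMPure XP beads. Then amplify a mycobacterial target near 600 bp, because some reagents, notably Xpert buffer, give high yields that make no library. Evidence is limited even for tuberculosis, so sequence a couple of your isolates and inspect mapping and depth before processing the rest.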